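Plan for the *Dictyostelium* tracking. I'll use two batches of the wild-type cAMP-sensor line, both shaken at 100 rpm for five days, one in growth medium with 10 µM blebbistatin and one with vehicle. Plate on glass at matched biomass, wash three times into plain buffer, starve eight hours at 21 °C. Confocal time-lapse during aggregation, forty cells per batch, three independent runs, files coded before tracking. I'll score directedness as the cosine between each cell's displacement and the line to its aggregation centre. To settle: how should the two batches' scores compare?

The score begins with the cells that come out of each flask. In suspension, Dictyostelium needs myosin II to divide, so blebbistatin should yield enlarged, multinucleate cells, while the vehicle batch stays mostly small. Matching biomass keeps the amount of cAMP-producing cytoplasm per area similar despite the different cell numbers.

The first question is whether the drug follows the cells to the microscope. Residual inhibition could weaken rear retraction and the suppression of lateral pseudopods, lowering directedness. However, binding is reversible, and three washes, each leaving roughly a tenth behind, would reduce 10 µM to about 10 nM. Drug held in the cells then has eight hours to escape into the buffer. Meaningful inhibition needs micromolar levels, so carryover is unlikely to matter, either for movement or for blue-light toxicity.

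The next question is what the enlarged cells become. On glass, with myosin restored, some will split into smaller cells, so the tracked population will probably be mixed in size. This would limit a claim specifically about giant cells, making size worth recording, but the fragments remain capable of chemotaxis and the comparison between batches still holds.

Finally, movement becomes a cosine. A large cell could form competing fronts, which would lower its score if they persisted. By aggregation, however, cells are strongly polarized and repeatedly oriented by waves from the same centre, and a longer cell spans at least as much concentration difference as a small one. The cosine also discards step length, so a speed difference matters little provided displacements exceed centroid jitter.

The two batches should therefore show similar, clearly positive directedness, with both moving towards their aggregation centres. The pretreated cells may be larger and differ in speed, but there is no good reason to expect a substantial loss of directional accuracy after washout.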